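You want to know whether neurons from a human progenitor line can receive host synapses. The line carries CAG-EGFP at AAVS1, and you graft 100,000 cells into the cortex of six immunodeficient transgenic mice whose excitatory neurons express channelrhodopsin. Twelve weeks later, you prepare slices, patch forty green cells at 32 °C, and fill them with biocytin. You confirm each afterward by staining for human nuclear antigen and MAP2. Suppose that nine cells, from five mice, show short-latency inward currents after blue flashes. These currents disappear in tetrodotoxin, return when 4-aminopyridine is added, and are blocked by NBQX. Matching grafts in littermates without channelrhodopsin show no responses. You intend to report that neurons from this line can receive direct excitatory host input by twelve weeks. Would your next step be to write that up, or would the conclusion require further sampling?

The claim is that these neurons can receive direct host input, so it depends on whether the nine positive cells are real. The thirty-one silent cells would matter for estimating how common the input is, but they cannot cancel a connection demonstrated elsewhere.

Could I have patched host neurons by mistake? Green fluorescence alone might mislead me in a crowded graft, but each filled cell was confirmed by human nuclear antigen and MAP2, tying the recording to a human neuron. Fusion with a host cell is a remote possibility, and a very strained explanation for nine cells in five animals. Could the light have produced the currents by itself? Grafts in littermates without channelrhodopsin gave no responses, which argues against heating or an electrode artefact. A photocurrent in the recorded cell would also have survived both tetrodotoxin and NBQX, whereas these currents did not.

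The word "direct" needs the most care, because host axons might excite one grafted neuron that then excites another. Short latency alone would not settle that. However, tetrodotoxin abolishes the spikes that such a relay needs, and adding 4-aminopyridine lets light release transmitter from terminals that themselves contain channelrhodopsin. Only host excitatory neurons carry it. The return of the currents therefore points to host terminals contacting the recorded cells, and the NBQX block identifies transmission through AMPA or kainate receptors.

With responses in five of six mice, one peculiar graft cannot explain the result. Nine of forty is certainly a rough measure of frequency, since cells within a mouse are not independent and slicing can damage connections. More recordings would sharpen that figure, but they would cost animals and at least twelve weeks without changing the statement I intend to make.

I am confident in that statement, and I would write it up now, giving the counts for each mouse and presenting the fraction simply as what I observed. Neurons from this line can receive direct excitatory host input by twelve weeks.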